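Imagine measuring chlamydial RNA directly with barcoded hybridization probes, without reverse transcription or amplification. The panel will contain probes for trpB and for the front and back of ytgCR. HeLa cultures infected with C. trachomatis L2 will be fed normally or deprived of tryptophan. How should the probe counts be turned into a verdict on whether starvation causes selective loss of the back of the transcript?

After background subtraction, each count is approximately target abundance multiplied by probe efficiency and sample input. Dividing back counts by front counts cancels input. Dividing again by the fed value cancels probe efficiency:

Q = (back/front in treated cells) ÷ (back/front in fed cells).

The choice of treatment never cancels, and here it determines the answer. Tryptophan-free medium raises trpB without polarizing ytgCR, while indolmycin and interferon-gamma both polarize it. Because that difference is in the RNA, changing instruments won't remove it. High trpB with Q near 1 cannot establish that the transcript is unresponsive.

It follows that you need three parallel HeLa groups: fed, tryptophan-free, and tryptophan-free with 120 µM indolmycin. Treat each between 8 and 28 hours after infection. Have the probes straddle the three consecutive tryptophan codons, and add ctl0174 end probes as a negative control and ytgD:ytgA as a positive one.

Troubleshoot if Q falls in neither treated group, and accept medium alone if it falls in both. If deprivation induces trpB but only the drug lowers Q, base your verdict on the indolmycin group.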